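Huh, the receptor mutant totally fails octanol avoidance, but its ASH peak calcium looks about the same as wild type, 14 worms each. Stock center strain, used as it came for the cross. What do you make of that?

My first suspicion is a background mutation, since the stock wasn't outcrossed and nothing yet ties the behavior to your receptor. The result could also be real, because a normal ASH soma peak is compatible with a defect in transmitter release or downstream neurons.

Test the original stock and the imaging strain side by side with wild type, and genotype the imaging strain to confirm that the allele came through homozygous. If the imaging strain avoids octanol normally, the causal mutation was probably lost in the cross. If both fail, try a second allele or a genomic rescue, while outcrossing four to six times and comparing mutant and wild-type siblings. Make that second allele a null if yours is a promoter or partial allele, which could disrupt behavior yet leave some function in ASH. Check reversal to anterior touch too, to exclude a general backing problem.

If the defect follows the receptor, check that the assays match. Octanol detection depends on concentration and feeding state, with ADL and AWB contributing off food, and a strong stimulus can saturate the indicator. Try 30% and 100% octanol on and off food, image a dilution series, and compare latency and decay as well as peaks. Score the onset, sustained phase and any removal response separately, since one peak value can hide the loss of a smaller component. Should ASH still look normal, cell-specific rescue will show where the receptor acts.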